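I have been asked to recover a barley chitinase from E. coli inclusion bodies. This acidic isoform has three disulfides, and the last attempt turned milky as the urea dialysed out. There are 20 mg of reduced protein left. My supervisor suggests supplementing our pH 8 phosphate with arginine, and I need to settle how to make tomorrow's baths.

The order matters here. I'll adjust the 20 mM phosphate first, add arginine free base to 50 mM, and let the pH stay where it lands, probably 10–10.5. Pulling it back to 8 could remove part of what stops the aggregation.

Support for that is limited, so I'll also titrate some buffer to 8 with HCl and dialyse a small sample against each. Both stay cold, with alkaline exposure kept short. I won't commit the stock until I know which returns more total chitinase activity at a shared assay pH.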